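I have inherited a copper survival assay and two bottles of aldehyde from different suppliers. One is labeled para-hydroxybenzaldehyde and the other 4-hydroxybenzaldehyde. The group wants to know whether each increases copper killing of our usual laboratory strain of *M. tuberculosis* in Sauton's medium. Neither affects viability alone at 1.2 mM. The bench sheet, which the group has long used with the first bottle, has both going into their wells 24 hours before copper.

Can these two share a schedule? That becomes a problem when the aldehydes differ, because timing can reverse their effects. Methylglyoxal sensitizes when given with copper and protects when given beforehand. Para-hydroxybenzaldehyde (pHBA) sensitizes when given a day ahead and seems to protect when given simultaneously. The protective effects are thinly documented, but pretreating with both of those compounds could hide a sensitizer.

My labels, however, are two names for the same compound. Both bottles contain pHBA, the strain and medium are unchanged, and pretreatment is the schedule that suits it. I will follow the sheet as written.

1. On day −1, working under our usual containment, I will wash and declump the cells, dilute them to an OD580 of 0.08 in Sauton's, and dispense about 200 µL per well.
2. I will add pHBA from each bottle to its own wells at 1.2 mM.
3. I will reserve untreated and copper-only wells, plus aldehyde-only wells for each bottle, matching their solvent and time in the medium.
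4. On day 0, I will add CuSO4 to the combination and copper-only wells in a series around 30 µM, because the dose giving partial killing varies between experiments.
5. After 10 days at 37°C, I will plate from undiluted through about 10⁻⁶ and count the colonies once they have grown. Anything below detection goes down as a bound.
6. For each bottle and copper dose, I will compute I = log10(combination / aldehyde only) − log10(copper only / untreated).
7. I will confirm that aldehyde alone left counts unchanged and that copper alone left countable survivors, then repeat with independent cultures.

If I get consistently negative values for a bottle, I will report that its pHBA sensitizes after a 24-hour pretreatment. This job needs no second schedule.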